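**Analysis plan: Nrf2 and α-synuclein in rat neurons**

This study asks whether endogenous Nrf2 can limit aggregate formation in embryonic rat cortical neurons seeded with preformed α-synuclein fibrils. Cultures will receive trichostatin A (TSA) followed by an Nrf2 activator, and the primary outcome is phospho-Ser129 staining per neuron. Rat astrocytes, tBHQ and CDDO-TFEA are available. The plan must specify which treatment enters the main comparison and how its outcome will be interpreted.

We will select the activator by comparing neuronal Jun induction at matched Nrf2 activation. Target induction alone is insufficient, because tBHQ can induce targets in de-repressed neurons while leaving α-synuclein unchanged, possibly through its own oxidative stress.

**Selection.** Separate astrocyte and astrocyte-free neuronal cultures will receive CDDO-TFEA (5, 50 or 250 nM) or tBHQ (1, 10 or 50 µM) for 8 hours. We will plot neuronal Jun against astrocyte Srxn1 and compare the compounds where their Srxn1 responses overlap. An effective dose qualifies only if Jun and survival at 24–48 hours remain at vehicle levels. We expect nanomolar CDDO-TFEA to qualify, but that expectation comes from mouse cells.

**Main comparison.** We will compare 1 µM TSA for 8 hours, followed by activator for 24 hours, with vehicle and each drug alone. Nrf2 mRNA will verify de-repression, Hmox1 and Nqo1 will verify activation, and Nrf2-knockout cells will test dependence.

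**Interpretation.** Unchanged staining accompanied by raised Jun will trigger a change of activator before we draw any conclusion about Nrf2.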